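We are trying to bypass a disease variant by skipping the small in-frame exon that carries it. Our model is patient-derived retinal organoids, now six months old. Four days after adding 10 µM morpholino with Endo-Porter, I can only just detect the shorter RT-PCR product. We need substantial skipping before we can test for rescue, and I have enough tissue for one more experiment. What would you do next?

Stay at 10 µM and allow four weeks. Mature organoids can respond slowly, so day four may greatly understate your oligo's effect. Treat one group once and another weekly, with matching control oligos, and measure 100 × skipped / (skipped + full-length) every week. Provisionally, expect about a third skipped after one dose and over half with repeats. Evidence across exons is thin, so check that your values actually rise. If you need more, prolong treatment first, because toxicity from roughly 25 µM upward could conceal any rescue.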